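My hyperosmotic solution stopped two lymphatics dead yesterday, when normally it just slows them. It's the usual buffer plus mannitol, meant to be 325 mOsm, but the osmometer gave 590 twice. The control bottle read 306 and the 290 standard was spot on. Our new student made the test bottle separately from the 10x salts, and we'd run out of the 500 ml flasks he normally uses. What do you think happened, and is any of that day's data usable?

My best bet is that he put the usual 50 ml of 10x salts into a 250 ml flask and filled it to the mark, giving double-strength salts. That would read close to 600 mOsm if the glucose and mannitol were right, or nearer 640 if they were doubled too. Your standard and control clear the osmometer, and that much salt would readily stop a lymphatic.

The other candidate is too much mannitol, perhaps calculated to supply most of the target osmolarity instead of the extra 19 mOsm. You only need about 3.5 g per litre, and reaching 590 would take roughly 50 g.

Keep the bottle and check it this way:

1. Ask him to show you the flask he used and his written volumes and weights.
2. Compare conductivity, sodium or chloride with the control bottle. Nearly double means excess salts, while similar or slightly lower points to mannitol.
3. If you have no suitable meter, go by his notes and remake it. Don't rescue it by dilution, since you can't be sure of the proportions.

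As for the data, baselines and control recordings made before that bottle reached the tissue are usable, as are vessels that never saw it, provided shared lines were flushed. Exclude the test responses and everything afterwards from those two vessels, even if they recovered on washout, because severe shrinkage can have lasting effects. I wouldn't report them as a 590 mOsm result either, since sodium, potassium and calcium probably all changed too. Record the exclusion as a preparation error, and check whether the bottle was used on any other day.

Next time, make one batch of buffer, split it, and add mannitol to one portion so that nothing else differs. Measure both before use, accepting about 5 mOsm either side of target, and give him a recipe with amounts for each flask size. A fresh vessel should then show the usual slowing.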